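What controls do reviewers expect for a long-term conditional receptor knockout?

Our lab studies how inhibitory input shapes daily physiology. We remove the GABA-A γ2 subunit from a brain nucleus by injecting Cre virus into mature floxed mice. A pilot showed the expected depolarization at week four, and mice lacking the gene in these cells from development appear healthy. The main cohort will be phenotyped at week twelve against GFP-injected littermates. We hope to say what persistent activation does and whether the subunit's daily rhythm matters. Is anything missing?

You are missing proof that the neurons last until week twelve. An adult γ2 knockout can show textbook disinhibition at week four and degenerate over the next month or two. Your developmental mice may have compensated, so their health says little about adult deletion.

1. Treat cell death as a candidate mechanism and look up your region's lesion phenotype. In the paraventricular hypothalamus, lesions cause obesity and blunt daily rhythms, whereas brief activation reduces eating.

2. Give priority to survival. Set aside mice for roughly weeks four, eight and twelve, stain for cleaved caspase-3, and count neurons with a marker such as NeuN that does not depend on the virus. Good recordings show only that some cells remain. Add Cre-injected wild types, since GFP controls cannot reveal Cre toxicity.

3. Begin phenotyping before any degeneration and see which appears first. Late weight gain or lost rhythms could come from either dead or unresponsive neurons. Where cells die, do not credit the outcome specifically to altered signaling.

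4. Test the rhythm by replacement. Deletion removes the subunit along with its cycle. Cross in a Cre-activated constitutive copy, such as a Rosa26 lox-stop-lox allele, so one injection removes the native gene and turns on steady expression. Do this in adulthood, as an early swap may show no phenotype.

5. Check the replacement at four times of day for constant protein near normal levels. Confirm that inhibitory currents remain and no longer differ between day and night, and verify survival at the final time point.

6. Distinguish activity level from the ability to respond by using Kir2.1 to hold activity low and NaChBac to hold it high. Assess survival in both. For a feeding circuit, compare c-Fos in fasted mice and mice refed for two hours. A shared phenotype with loss of that response points toward responsiveness.

Death is not inevitable with chronic excitation. The evidence is mostly qualitative and limited to this subunit in one nucleus, with excitotoxicity inferred and its contribution to obesity unmeasured. Your histology will show whether it applies to you.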